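A plant biologist would naturally assume that a PCR product of spliced size comes from spliced RNA. With bZIP60, however, unspliced template alone can give a faint product of that size, probably through miscopying at a double hairpin. More generally, an unusual substrate can make a dependable reaction yield something extra and misleading.

Exercise.

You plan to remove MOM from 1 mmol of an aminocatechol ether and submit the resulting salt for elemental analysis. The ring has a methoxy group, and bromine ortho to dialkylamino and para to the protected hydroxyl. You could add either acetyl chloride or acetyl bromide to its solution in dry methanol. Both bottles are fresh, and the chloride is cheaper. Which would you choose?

Solution. Both reagents generate acid, which acts here as the polymerase does, on a substrate with a troublesome feature of its own: a very electron-rich brominated ring. Side reactions would lower the yield and introduce relatives easily counted as product. Unlike a background peak, these cannot be subtracted away.

Choose acetyl bromide. HCl can remove this bromine and also replace it with chlorine. Bromination probably reverses in acid, so chloride creates a chlorinating mixture, whereas bromide releases bromine that can regenerate the product. Slowly add 0.30 mL to the substrate in 10 mL of dry methanol at −60 °C. Stir for 30 minutes, continue for about 12 hours at room temperature, and evaporate to isolate the hydrobromide.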